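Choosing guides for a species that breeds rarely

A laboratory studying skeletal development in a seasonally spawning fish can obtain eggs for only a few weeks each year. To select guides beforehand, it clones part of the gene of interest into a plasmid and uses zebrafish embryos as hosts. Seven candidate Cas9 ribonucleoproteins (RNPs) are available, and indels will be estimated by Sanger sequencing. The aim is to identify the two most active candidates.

Most people would begin by lysing whole embryos, as for a zebrafish gene. With a plasmid target, this can make effective guides appear inactive. Editing is mainly nuclear, while much of the injected DNA seems to persist intact in the cytoplasm and dominate the PCR. Digesting plasmid in a tube is no reliable alternative, since it predicts embryo editing poorly. The solution is to purify nuclei and supply about twice the genomic RNP dose.

At the one-cell stage, 10 pg of plasmid is injected into the cytoplasm. About 3 fmol of RNP follows into the yolk, in a separate injection that avoids premature cutting. After 24 hours, 20 embryos are dechorionated and rinsed three times in 1 mL of ice-cold buffer containing 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine.

The decisive separation is carried out on ice, with 8-minute spins at 4°C. Embryos are disrupted by micropestle in 20 µL of buffer and spun at 10,000 × g, and the supernatant is stored. The pellet is suspended in 200 µL of buffer, underlaid with 200 µL of 1 M sucrose in PBS, and collected at 5,000 × g. This cushion step is then repeated.

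Nuclei are brought to 400 µL in 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. They receive 2–3 hours at 55°C, with occasional mixing, and 10 minutes at 95°C. A 30 µL PCR with backbone primers and 3 µL of lysate yields a roughly 600 bp product for sequencing and TIDE analysis.

Scores are relative and require equal doses below saturation. The procedure rests on sparse evidence, confined to day-old zebrafish, so each laboratory should verify it. A cloned endogenous target should be edited somewhat less than its genomic copy in the same nuclei, and the stored supernatant should contain a smaller proportion of indels.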